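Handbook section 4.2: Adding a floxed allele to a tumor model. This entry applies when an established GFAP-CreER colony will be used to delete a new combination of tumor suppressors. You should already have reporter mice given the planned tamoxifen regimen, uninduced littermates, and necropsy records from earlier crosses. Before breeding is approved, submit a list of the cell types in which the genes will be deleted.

1. Add CD31 to every tissue's panel, starting with skin. This driver can recombine in rare skin endothelial cells, which glial markers cannot identify.
2. Locate vessels first, then check their lining for reporter by confocal microscopy, because labeled endothelium is easily mistaken for neighboring glia.
3. Score about 3,000 endothelial cells per site across mice. Zero positives then puts labeling below roughly 0.1%.
4. List even sparse labeling, whatever earlier necropsies showed. Cells that tolerate Pten/Trp53 loss can produce angiosarcoma in almost every mouse when Ptpn12 is also deleted.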